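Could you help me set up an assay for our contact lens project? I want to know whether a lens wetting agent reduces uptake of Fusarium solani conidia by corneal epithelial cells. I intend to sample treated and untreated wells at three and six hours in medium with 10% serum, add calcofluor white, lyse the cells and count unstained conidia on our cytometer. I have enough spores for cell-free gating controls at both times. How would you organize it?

Make confocal scoring of spore position your main readout. Aspergillus fumigatus conidia on BEAS-2B airway cells in serum mostly register as calcofluor-negative while they are still external, so even carefully matched cell-free gates overstate uptake badly. Your fungus and cells may or may not share that behavior, and you should not presume them exempt.

For both treatments and times, add conidia prestained with calcofluor, bearing in mind that an effect of prestaining on uptake has not been ruled out. Wash, fix, and stain membranes for 30 minutes with 5 µg/mL fluorescent wheat germ agglutinin. Take z-stacks spanning the full cell thickness, and accept a spore as internal only if it lies within the cell outline in all three dimensions. Express the result per hundred cell-associated spores, since much of the inoculum washes away.

If you would like to use the cytometer later, include extra three-hour wells with unlabeled conidia and process them as you proposed. A dye-negative share far exceeding the imaged share means that flow is overcounting. For this experiment, judge the wetting agent on the stacks.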